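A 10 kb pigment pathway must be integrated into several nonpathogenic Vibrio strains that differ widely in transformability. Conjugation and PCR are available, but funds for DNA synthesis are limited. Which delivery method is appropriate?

Use conjugation of a suicide vector, because it bypasses differences in natural competence and carries 10 kb comfortably. If the exact location is flexible, my choice is mini-Tn7. It inserts at a conserved site downstream of glmS, so one construct should serve every strain without custom homology arms or gene synthesis.

- Amplify the pathway from an existing template in two to four pieces with a high-fidelity polymerase and 30 to 40 bp overlaps. Gibson assemble these into a mobilizable R6K mini-Tn7 vector.
- Clone in a pir-positive E. coli and sequence the whole plasmid. An inducible promoter helps, since pigment burden selects for broken constructs.
- Test each recipient's antibiotic sensitivity on the actual selection medium, because intrinsic resistance varies and salt weakens some drugs.
- Use DAP-dependent donors such as MFDpir or WM3064, one carrying the construct and another the transposase helper. Mix washed donors and recipient in equal amounts, and spot overnight at 30 °C on LB with 0.3 mM DAP and 1 to 2% NaCl.
- Select on suitably salty medium without DAP to eliminate the donors.
- Confirm both junctions, pathway integrity and backbone loss by PCR, and keep three independent clones per strain. Color alone does not prove correct insertion.

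Run the empty mini-Tn7 alongside, which distinguishes poor delivery from pathway toxicity. For reluctant recipients, vary the donor ratio and mating salinity, and plate the whole mating.

If you need a particular locus or a markerless insertion, use conjugative allelic exchange with roughly 1 kb arms. Divergent strains will need their own arms, and sacB counterselection often works poorly in salt, so test it first.

Natural transformation with tfoX and a PCR product bearing 3 kb arms is quicker in strains already known to transform well, but efficiency falls with large inserts, making it a poor common method for this panel.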